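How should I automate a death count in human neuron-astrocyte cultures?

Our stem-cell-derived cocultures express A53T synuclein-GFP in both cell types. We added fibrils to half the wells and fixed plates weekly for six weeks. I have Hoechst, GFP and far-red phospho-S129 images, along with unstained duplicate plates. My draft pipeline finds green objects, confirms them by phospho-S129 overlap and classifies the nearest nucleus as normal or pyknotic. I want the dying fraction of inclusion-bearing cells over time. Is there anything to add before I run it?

Turn the overlap filter into a recorded measurement. In synuclein-GFP mice, the small minority of inclusions without phospho-S129 is often found in pyknotic cells, so your confirmation step could preferentially delete deaths. Whether human cultures do this is uncertain, but you can find out directly.

Segment bright, compact or flame-shaped GFP with no circularity requirement, using unseeded wells to set intensity and area gates. Assign objects to nuclei in z-stacks, and only then measure pyknosis and phospho-S129. For each culture, divide pyknotic inclusion carriers by all carriers, and compare the phospho-positive and phospho-negative groups. If a twentieth of carriers were negative and half of those were pyknotic, they would contribute 2.5 percentage points, which matters when death is rare.

Dead cells can autofluoresce, so check negative objects with anti-GFP in another colour, and use ubiquitin and TUNEL to support aggregation and death.

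Finally, stain the duplicates for GFAP and NeuN and plot each population separately, keeping unlabelled cells. Long-lived astrocytes with inclusions could pull your pooled curve down while neurons continue to die.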